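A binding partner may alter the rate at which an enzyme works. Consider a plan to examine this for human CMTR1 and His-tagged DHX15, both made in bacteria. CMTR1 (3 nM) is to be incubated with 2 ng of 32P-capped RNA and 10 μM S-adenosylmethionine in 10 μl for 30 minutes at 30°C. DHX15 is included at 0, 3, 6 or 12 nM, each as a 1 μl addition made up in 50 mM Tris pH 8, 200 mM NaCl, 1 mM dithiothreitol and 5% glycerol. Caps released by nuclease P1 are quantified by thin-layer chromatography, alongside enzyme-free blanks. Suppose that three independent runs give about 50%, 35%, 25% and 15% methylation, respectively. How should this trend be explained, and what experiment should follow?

Methylation falls at each step as DHX15 rises, and it does so in three independent runs. Salt or glycerol carried in with a protein can inhibit an enzyme, but here every reaction, including the one without DHX15, receives 1 μl of the same buffer. Each therefore gains 20 mM NaCl and 0.5% glycerol, which cannot produce a trend. The enzyme-free blanks establish the background on the chromatogram.

The size of the effect comes next. Relative to CMTR1 alone, product falls to 70%, 50% and 30% at one, two and four DHX15 molecules per enzyme. Because up to half the substrate is consumed, these endpoints probably understate the change in rate a little. If the reaction is roughly first order in RNA, the remaining activities are about 60%, 40% and 25%. Half-maximal inhibition thus lies at roughly 4–6 nM, although this is not a binding constant, since the enzyme is present at a similar concentration.

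Inhibition at such small molar ratios fits the formation of a less active complex. CMTR1 has an N-terminal G-patch, a motif through which proteins bind DEAH helicases such as DHX15, and this lies outside its catalytic domain. Removing it provides a direct test of the mechanism. If DHX15 acts by binding CMTR1, the shortened enzyme should escape inhibition, whereas an effect exerted on the RNA should persist.

The trend is therefore best explained as dose-dependent inhibition of CMTR1 by DHX15, probably through direct binding. The next experiment is to repeat the titration with full-length and G-patch-deleted CMTR1 side by side, using early time points to obtain initial rates and a pull-down to confirm that the deletion removes binding. An active mutant that neither binds DHX15 nor responds to it would tie the inhibition to the interaction.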